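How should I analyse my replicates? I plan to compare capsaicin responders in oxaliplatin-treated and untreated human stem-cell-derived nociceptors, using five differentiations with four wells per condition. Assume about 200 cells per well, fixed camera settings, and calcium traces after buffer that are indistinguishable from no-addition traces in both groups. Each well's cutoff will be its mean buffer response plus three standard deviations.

Best answer: Your percentages all rest on a threshold taken from a control, so start there. A control that produces real signal raises the threshold and conceals positives. Oxaliplatin can bring this about by making neurons react to the force of pipetting, so that capsaicin responders go uncounted.

That requires cells that actually respond to buffer, though. Yours look the same whether you add buffer or nothing, even after treatment, so your cutoff measures noise, as intended.

Keep the mean plus three standard deviations. Calculate each well's percentage, average the four wells per condition, and compare treated with untreated as five pairs, one for each differentiation.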